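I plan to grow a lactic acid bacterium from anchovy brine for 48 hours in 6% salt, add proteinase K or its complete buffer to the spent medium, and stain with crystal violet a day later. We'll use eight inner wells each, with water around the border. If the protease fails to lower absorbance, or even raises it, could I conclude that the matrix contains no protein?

Edge evaporation needn't trouble you, given your water-filled border. My concern is that you are inferring composition from a signal with two ingredients, the quantity of material and its capacity for dye. Cutting a polymer can reduce one while increasing the other. Your enzyme could digest plenty of protein, leave a more stainable layer, and have you report that protein is absent.

So no, you couldn't. In such biofilms both protease and periodate can increase staining, perhaps because the layer slackens without coming off. Photograph the wells before dissolving the dye, and check any rise against attached cell counts. If nothing changes, confirm that the enzyme works in your medium.

To look for the scaffold, add DNase I wells with their own buffer control and blanks. Extracellular DNA may still hold a 48-hour biofilm together, and DNase can reduce staining even in spent medium that salty.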